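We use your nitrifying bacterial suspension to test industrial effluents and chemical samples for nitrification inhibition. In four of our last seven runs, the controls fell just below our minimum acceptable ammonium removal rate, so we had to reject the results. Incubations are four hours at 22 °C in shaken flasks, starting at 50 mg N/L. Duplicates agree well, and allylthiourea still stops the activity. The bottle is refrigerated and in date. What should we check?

The likeliest cause is slightly too little active biomass, since nitrifiers lose activity in the fridge even while in date. Your duplicates and allylthiourea response suggest the test itself is working. I'd check these in order:

- See whether control rates have fallen with time since opening. Mix the bottle thoroughly before dosing, as cells settle, and give the portion you need an hour or two of aeration at 22 °C with a little ammonium before measuring the starting concentration.
- Measure pH at the start and end, aiming for 7.5 to 8.0. Oxidizing 50 mg N/L consumes about 360 mg/L of alkalinity as CaCO3, so add bicarbonate if pH falls.
- Confirm that the liquid starts at 22 °C, because two degrees cooler can cost 15 to 20%.
- Keep dissolved oxygen above 4 mg/L, using less liquid or faster shaking if needed.
- Use fresh medium made with chlorine-free water, well-rinsed flasks kept apart from allylthiourea, and fresh ammonium standards.

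For a quick answer, run controls comparing your usual setup with preconditioned cells, fresh medium and, if possible, an unopened bottle. If only the new bottle passes, replace the old one and send us the lot number and control rates. Meanwhile, about 25% more suspension in every flask should clear the limit, if your method allows it, but recheck your reference inhibitor's EC50 because extra biomass can reduce sensitivity.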